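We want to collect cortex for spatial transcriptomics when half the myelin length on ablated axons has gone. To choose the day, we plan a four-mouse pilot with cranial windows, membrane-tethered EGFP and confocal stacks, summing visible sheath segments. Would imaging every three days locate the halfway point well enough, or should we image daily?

**Best answer:** Either schedule takes the disappearance of a label as the disappearance of its owner. Stressed material can become faint well before it goes. Blood analysers, for instance, undercount isolated neutrophils because handling makes them release the enzyme used to identify them.

Your sheaths can thin into faint strands between bright pieces after axon loss. Confocal can miss those strands, so subtracting the gaps probably overstates loss, and you would harvest too early however often you imaged.

Run the pilot with two-photon excitation, which can detect the strands. Use 920 nm, with detection set on sheaths already lacking axons. There is no established correction factor for confocal lengths. Start with your three-day interval, allow several weeks, and pick the day when length, including dim connections, reaches half of baseline.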